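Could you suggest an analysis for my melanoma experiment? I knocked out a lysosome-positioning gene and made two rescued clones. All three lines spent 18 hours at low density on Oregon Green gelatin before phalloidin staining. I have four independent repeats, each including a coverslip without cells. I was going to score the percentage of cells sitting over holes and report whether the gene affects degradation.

A quick score could wrongly clear your gene. Similar percentages of cells may degrade while protease shed on vesicles changes digestion elsewhere severalfold. Pooling all holes per cell would understate that too.

Threshold the phalloidin, fill the outlines, and count holes blind, separating those within outlines from those beyond. For each repeat, report:

- Degrading cells (%) = 100 × cells over holes ÷ all cells.
- Local activity = holes within outlines ÷ degrading cells.
- Distant activity = holes beyond outlines ÷ cell-free area.

Check the last against your empty coverslip, and confirm that densities match across lines.

Next, ask whether wandering cells left those holes. Track all three lines overnight at 10-minute intervals on your gelatin, because speed differences on fibronectin may not carry over. If the line with more distant holes is no faster, travel is a poor explanation, although more active cells could still leave more footprints.

To establish secretion, run zymograms and immunoblots on serum-free medium loaded by cell count. Look for your candidate, perhaps MT1-MMP, with CD63 at distant holes and in pelleted vesicles. Then deplete it and repeat all three measurements.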